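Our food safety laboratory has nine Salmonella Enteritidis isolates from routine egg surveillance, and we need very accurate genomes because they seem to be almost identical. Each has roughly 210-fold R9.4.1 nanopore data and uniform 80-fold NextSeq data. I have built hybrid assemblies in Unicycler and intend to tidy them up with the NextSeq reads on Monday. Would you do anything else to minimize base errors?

Going straight to short-read polishing is customary, but it tends to strand a few dozen errors per genome, likely in repeats where those reads align ambiguously. Give each assembly one medaka pass first, choosing the model for your basecaller, and follow it with four NextPolish rounds on the NextSeq data. Errors will climb from tens to thousands after medaka. Carry on regardless, because these are mainly homopolymer indels that NextPolish erases while keeping the long-read repairs. You should end with roughly half a dozen. Assess and report only the fully polished genomes.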